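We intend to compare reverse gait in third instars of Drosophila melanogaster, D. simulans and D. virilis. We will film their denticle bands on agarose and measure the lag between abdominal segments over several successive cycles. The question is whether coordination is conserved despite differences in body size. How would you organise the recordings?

Plan to induce the reversals. Undisturbed melanogaster larvae seldom string together more than two backward waves, so extra filming buys few usable cycles. A dental floss tie around the thorax makes them produce runs, with 3–10 waves being the reported range. Whether your other species do this needs testing.

For each species, film about ten larvae for 2 min apiece before, during and after tying. Use one filament, beginning with a tension that indents the body without wounding it. Accept the procedure if bouts reach three waves and released larvae crawl normally. Otherwise, alter the tension and site on fresh larvae before trying repeated head touch.

For the comparison, leave the tie on, allow 30 s in an inverted dish coated with 0.8% agarose, and film for 1–2 min at 30 frames per second. Express lags as fractions of a cycle so that tempo is not confused with coordination.

Compare induced backward crawling among the species that pass with the same stimulus, and give each one's response rate alongside its lags.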